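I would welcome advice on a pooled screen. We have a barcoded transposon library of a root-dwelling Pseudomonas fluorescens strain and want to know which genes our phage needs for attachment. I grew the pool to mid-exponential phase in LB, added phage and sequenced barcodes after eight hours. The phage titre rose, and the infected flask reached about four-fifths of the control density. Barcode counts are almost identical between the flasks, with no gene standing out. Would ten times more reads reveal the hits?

More reads are unlikely to help, because your flask shows that most cells survived. A receptor mutant becomes enriched only when its sensitive neighbours are killed or held back. They may display too little receptor in LB, even though enough become infected to raise the titre. Finding conditions that clear the parent matters most.

1. Grow the parent in LB and in MOPS minimal medium with 20 mM acetate, calcium and iron, substituting another carbon source if it grows poorly. Use exponential cells, since overnight cells can have quite different surfaces.

2. Start each medium at 10⁵ CFU/mL, with and without phage at MOI 1. Follow optical density for 24 hours at your strain's usual temperature.

3. Divide each infected curve's area by that of its control. Choose a medium with a low ratio and visible clearing. If neither qualifies, try further conditions before altering the host genetically, since the background can change which mutants appear.

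4. Preculture the library in the chosen medium, then split it into replicate infected and uninfected flasks, with enough cells to represent every mutant. Include a parent-only flask at the same density and phage dose to confirm clearing. Allow longer for outgrowth if growth is slow.

5. Sequence the barcodes and compare infected flasks with controls in that same medium. Look for genes enriched through several independent insertions, because a lone barcode may be riding on a spontaneous mutation.

6. Purify and retest candidates without returning to LB. Measure free phage after ten minutes at MOI 0.01. Receptor mutants should leave nearly all of it unbound, and complementation should restore adsorption and plaquing.

Support for this approach comes from a few phages of another species, and laboratories have had mixed results. Minimal medium is not always better, so let your own curves decide before you spend any more library.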